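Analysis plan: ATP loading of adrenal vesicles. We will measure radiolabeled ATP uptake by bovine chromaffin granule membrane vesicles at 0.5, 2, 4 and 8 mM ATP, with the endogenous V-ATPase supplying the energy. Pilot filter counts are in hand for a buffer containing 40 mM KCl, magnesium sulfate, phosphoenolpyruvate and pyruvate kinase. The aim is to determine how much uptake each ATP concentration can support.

The primary outcome will be peak uptake from a separate chloride titration at each ATP concentration. A shared buffer would bias the comparison, because the chloride optimum rises with ATP, and 40 mM especially penalizes the low-ATP samples.

The pilot counts will be excluded. Uptake is roughly halved by 3 mM sulfate or phosphate, or by 20 µM phosphoenolpyruvate. New reactions will use magnesium acetate, creatine phosphate and creatine kinase.

1. We will test 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM total chloride, balancing salt with acetate.
2. We will subtract a matched bafilomycin blank from every point, since pump-independent signal can approach half the total.
3. We will locate each peak and fit optimal chloride = a + b × [ATP], using the line only between 0.5 and 8 mM ATP.
4. We will record oxonol V signals in parallel. Most of this signal should survive at chloride levels that abolish uptake, so declines will not be attributed to lost potential by default.

We will also report calculated free magnesium, whose contribution to the shift remains unresolved.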